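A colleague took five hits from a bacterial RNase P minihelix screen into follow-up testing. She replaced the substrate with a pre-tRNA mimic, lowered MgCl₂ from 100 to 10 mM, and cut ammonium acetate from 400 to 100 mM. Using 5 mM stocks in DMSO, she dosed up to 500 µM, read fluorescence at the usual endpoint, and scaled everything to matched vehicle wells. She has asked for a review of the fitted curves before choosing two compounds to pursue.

A ranking taken straight from these fits could reflect noise in a reaction that was barely running. Her wells contain 10% DMSO. Although RNase P can tolerate 30% on a minihelix with plentiful magnesium and salt, its limit can be around 2% on a pre-tRNA mimic in the leaner buffer. Scaling to vehicle conceals this, since those wells count as fully active however slow they are.

She should repeat the work in this order.

1. Establish the solvent limit, which matters most. Using the exact follow-up substrate and buffer, measure initial rates at 0, 0.5, 1, 2, 5 and 10% DMSO. Divide each by the rate at zero, and accept levels giving a ratio close to one.
2. Work out the requirement as solvent percentage = 100 × top dose / stock concentration. At a 2% limit, her 5 mM stocks reach only 100 µM.
3. Close any gap. Reaching 500 µM at 2% takes 25 mM stocks. Alternatively, she can dissolve fresh solid in PEG 200, which can support this assay at 10% final. She must confirm solubility and repeat the titration with PEG.
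4. Select read times within the linear phase in the chosen solvent, and include solvent-free wells alongside vehicle wells.
5. Verify cleavage and inhibition on a denaturing gel, because fluorescence can produce false hits.
6. Support the surviving hits with direct binding and dose-dependent substrate displacement, and test whether they merely bind the substrate RNA.

The new IC₅₀ values may move severalfold or more in either direction from the screening values, so the original order is a poor guide. The solvent limits rest on only a few bacterial assays, and the contributions of substrate and buffer have not been separated. If her own titration shows full activity at 10% DMSO, she can keep it.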